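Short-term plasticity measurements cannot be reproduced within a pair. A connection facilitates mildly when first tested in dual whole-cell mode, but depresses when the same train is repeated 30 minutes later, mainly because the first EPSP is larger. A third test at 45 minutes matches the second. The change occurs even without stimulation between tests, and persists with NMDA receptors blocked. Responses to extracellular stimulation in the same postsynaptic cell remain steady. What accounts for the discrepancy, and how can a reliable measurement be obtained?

The most likely cause is dialysis of the presynaptic neuron, raising release probability until it reaches a new steady state. The first spike then uses more of the available vesicles, turning mild facilitation into depression. Layer 5A pyramidal inputs to fast-spiking cells are prone to this, whereas their layer 2/3 counterparts tend to stay stable, so establish the time course for your own connection. The change needs neither stimulation nor NMDA receptors, which argues against conventional LTP, while the steady extracellular response comes from undialysed axons and argues against general postsynaptic drift. The first test is therefore probably closest to native behaviour, even though the later two agree.

To obtain a reliable measurement:

1. Keep the presynaptic cell intact. Use a perforated patch with about 200 µg/mL amphotericin B, allowing 15 to 30 minutes for access, and include a dye to reveal accidental rupture. Loose-patch stimulation is quicker for screening partners, provided that you can verify every spike.

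2. Confirm the cause in a few pairs. Test twice, 30 minutes apart, with the cell intact, then repatch it in whole-cell mode. A change that begins only after break-in implicates dialysis. Alternatively, replace one partner at a time after the plateau. Only a fresh presynaptic cell should restart the drift.

3. Check the presynaptic internal solution. Loss of native calcium buffering is a plausible but unproven cause, so compare your usual solution with one containing 0.1 to 0.5 mM EGTA, remembering that added buffer itself alters facilitation. Check osmolarity and use fresh ATP and GTP, typically 4 and 0.3 mM. Overlay early and late spikes too, since broadening suggests increased calcium entry, although the soma may not reflect the terminals.

4. If dual whole-cell recording is necessary, patch the postsynaptic cell first, use a finer presynaptic pipette of about 8 to 10 MΩ, and measure within a fixed window, ideally the first five to ten minutes. Collect 20 to 30 trains, 15 seconds apart, interleave any different frequencies, and calculate ratios from mean amplitudes.

For drug comparisons that need a long baseline, the plateau is usable with time-matched controls, as long as you report it as the dialysed state. Allow about 30 minutes, then confirm that 50 to 100 baseline sweeps are flat, since continuing run-up can mask inhibition. Sort existing data by time since presynaptic break-in, and analyse early and late tests separately.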